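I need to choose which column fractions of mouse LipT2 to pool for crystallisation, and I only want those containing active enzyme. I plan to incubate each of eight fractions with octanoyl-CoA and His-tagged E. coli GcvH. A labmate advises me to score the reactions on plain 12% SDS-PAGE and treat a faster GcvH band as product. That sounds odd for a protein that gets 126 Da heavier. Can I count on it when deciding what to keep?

Yes, you can. With mouse LipT2 and octanoyl-CoA, this acceptor gives a product that runs visibly below apo-GcvH on 12% SDS-PAGE. The reason is unknown, but mass spectrometry shows the expected single octanoyl addition, which excludes cleavage. Reasoning from mass alone would have you abandon a working assay or look for product on the wrong side of the starting band.

Incubate equal volumes of your fractions with the same amounts of GcvH and donor, for the same time. Include a no-enzyme reaction containing column buffer. Stop them all with SDS loading buffer at 1× final, then run them on one 12% gel alongside apo-GcvH and the no-enzyme sample.

This gives a qualitative answer about activity, which is enough for pooling. If you also want to estimate conversion, calculate lower / (upper + lower) from the band intensities and calibrate it with known mixtures.

Leave out fractions whose GcvH stays entirely at the apo position, and pool those that produce a lower GcvH band absent from the control.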